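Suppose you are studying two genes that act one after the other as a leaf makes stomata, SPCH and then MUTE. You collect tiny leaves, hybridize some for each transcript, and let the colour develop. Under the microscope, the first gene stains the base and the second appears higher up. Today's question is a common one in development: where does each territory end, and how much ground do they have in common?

That colour comes from an enzyme, alkaline phosphatase, dropping precipitate wherever your probe has bound. Many expressing neighbours make a patch you can't miss. One cell on its own may never show, probably because the reaction isn't sensitive enough. So you risk drawing the SPCH territory too small and losing just the part it shares with MUTE.

What you should remember is to map edges with tyramide-amplified fluorescence, even when you probe one gene at a time. It suits leaves up to about a millimetre.

Here is the bench work. You hybridize a DIG probe and wash stringently. You knock out the leaf's own peroxidase with hydrogen peroxide, and you block. Then come mouse anti-DIG, a wash, goat anti-mouse carrying peroxidase, and another wash. Add Alexa Fluor 488 tyramide, adjusting the kit conditions so the sense control stays dark.

Do you want both transcripts in one cell? Include a FITC probe during hybridization. Kill the first peroxidase after development, then use rabbit anti-FITC, goat anti-rabbit peroxidase and Alexa Fluor 594 tyramide. Leave that anti-rabbit out of one sample to prove the first enzyme died. Give your difficult gene the DIG label, and reverse the labels before believing a negative.

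Now make ClearSee, which is 10% xylitol, 15% sodium deoxycholate and 25% urea, weight per volume. Add 1% Calcofluor White and soak the leaves for two days. Mount them in ClearSee and take sequential-channel confocal stacks from end to end.

You're hunting for bunches of dots inside cell outlines, and side views tell you whether they're epidermal. Plot each cell's fractional distance from the base against leaf length, then redo it without any nondividing petiole. Across species, scale that length by mature leaf length. Double positives can be few, so look through twelve leaves or more.

Will your map always change? No, and the evidence is too sparse to predict when. Run both stains and look beyond the purple.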